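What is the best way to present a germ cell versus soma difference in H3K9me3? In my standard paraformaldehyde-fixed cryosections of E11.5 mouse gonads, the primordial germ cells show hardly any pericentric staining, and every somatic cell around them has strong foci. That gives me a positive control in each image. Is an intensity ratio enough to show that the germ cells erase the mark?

No, because routine fixation can leave these germ cells falsely negative while their neighbours stain normally. Your internal control therefore cannot validate the absence. Give the sections more fixation instead of reaching for antigen retrieval: wash in PBS, post-fix on the slide for 30 minutes at 37 °C (4% paraformaldehyde is reasonable), rinse and stain. Ten minutes at room temperature is not enough. Then check any remaining difference in drying-down nuclear spreads from fresh gonads, and claim erasure only if both agree. H3K9me3 is normally still there, though somewhat weaker.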